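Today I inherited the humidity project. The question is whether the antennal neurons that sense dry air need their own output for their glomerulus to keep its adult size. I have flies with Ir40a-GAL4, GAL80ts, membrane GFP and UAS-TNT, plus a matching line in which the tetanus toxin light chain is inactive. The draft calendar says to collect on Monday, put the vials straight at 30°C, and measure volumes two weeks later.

First I must cut the toxin's impact: I will rear at 17°C, leave the adults there about eight days, then give only four days at 27.5°C. TNT can harm the axons that make it, especially when flies are young and expression is strong. The draft combines both risks and prolongs them. If the glomerulus shrank, I could not tell lost transmission from injury, and the inactive line would be no help because it causes neither.

Those numbers come from a single class of smell neurons, so they are only my opening guess for humidity cells. I will try a few ages, temperatures and durations, and have the slides coded so that I can look for beading, breaks and axon loss before measuring anything. Any damage sends me toward older flies or less induction.

I also need to image dry-air responses in the downstream projection neurons, in case I have lowered expression too far. Whichever schedule blocks output most gently gets used for both lines, and I will compare their unnormalized volumes.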